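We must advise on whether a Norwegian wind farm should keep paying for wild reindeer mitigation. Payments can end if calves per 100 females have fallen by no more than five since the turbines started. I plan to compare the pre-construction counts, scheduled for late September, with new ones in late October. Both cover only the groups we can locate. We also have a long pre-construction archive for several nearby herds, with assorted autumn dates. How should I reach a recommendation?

Most people would subtract the two means and find a steady ratio especially reassuring after an extra month of calf deaths. But a later count could conceal a loss. Among Newfoundland woodland caribou, ratios average roughly 10 calves per 100 cows higher per month during population growth, with little such pattern during the subsequent decline. Mothers may rejoin visible groups late, or late surveys may have fallen in better calf years.

Your reindeer might or might not share the pattern, so count in late September if you can. Otherwise, model the archived ratios against day of year, herd and a linear year trend, separating periods of increase and decrease. Take the slope for the phase your herd is in and multiply each 95% confidence limit by 30 days, even if the interval includes zero. Subtract each product from the after-minus-before difference, then widen that range for sampling error.

If the range still includes a drop of more than five calves per 100 females, advise that the payments continue.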